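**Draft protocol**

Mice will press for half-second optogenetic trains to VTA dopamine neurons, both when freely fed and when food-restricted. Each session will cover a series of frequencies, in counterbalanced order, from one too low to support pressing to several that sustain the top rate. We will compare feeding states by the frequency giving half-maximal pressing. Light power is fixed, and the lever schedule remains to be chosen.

**Comments**

Fatigue is the usual objection to a long series, but counterbalancing keeps it from consistently penalizing any frequency.

Press rate does level off, and inputs compared on the level part of any response curve appear equal. With immediate re-arming, trains of 4, 8 and 16 pulses can do so, probably because mice are already pressing flat out. Labs report mixed results, so a comparison confined to such trains calls for a local trial of a roughly 1 s lockout.

This design, however, spans the entire curve and takes its answer from the rising portion. A change in effectiveness shifts the half-maximal frequency even if the top rate stays put. This is the standard curve-shift method, and the ordinary schedule suits it.

1. Reward each press, re-arming at train offset.
2. Train until the curves are stable.
3. Fit each curve and compare half-maximal frequencies within mice.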